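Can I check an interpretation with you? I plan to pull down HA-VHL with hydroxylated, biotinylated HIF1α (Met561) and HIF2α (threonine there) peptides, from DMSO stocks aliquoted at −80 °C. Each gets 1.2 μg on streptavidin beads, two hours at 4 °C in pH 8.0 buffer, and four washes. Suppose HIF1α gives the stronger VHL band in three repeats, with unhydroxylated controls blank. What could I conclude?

If the stronger HIF1α band proved misleading, the cause would have to be something that the unhydroxylated controls cannot reveal. Their blank lanes establish that binding depends on hydroxylation, but do not show that the two hydroxylated peptides are chemically intact or equally represented on the beads.

One candidate is oxidation of Met561 in DMSO, since the threonine in HIF2α would not undergo the same change. DMSO can convert methionine to its sulfoxide, but efficient reaction generally requires strong acid, particularly with halide present, or heat. Frozen aliquots at −80 °C and two hours in cold pH 8.0 buffer offer little opportunity. The direction also matters. Making the side chain more polar would most likely weaken a hydrophobic contact with VHL and shrink the HIF1α advantage. To create that advantage, a substantial fraction would have to oxidise and the sulfoxide would have to bind better, which is an unlikely combination.

Unequal loading is another candidate, and it would recur in every repeat made from the same stocks. However, homologous peptides of similar length have similar molecular masses, so 1.2 μg supplies nearly equal molar amounts, captured through the same biotin linkage. Ordinary differences in net peptide content might explain a marginal change in intensity, but are unlikely to explain a clear one.

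The reasonable conclusion is that both the capture and its hydroxylation dependence are genuine, and that the hydroxylated HIF1α peptide binds VHL more strongly than the HIF2α peptide under these conditions. Because the bands reflect what survives four washes, their ratio is not a ratio of dissociation constants. The result is consistent with a contribution from Met561, although assigning the difference to that residue would require reciprocal methionine and threonine swaps if the peptides also differ elsewhere.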